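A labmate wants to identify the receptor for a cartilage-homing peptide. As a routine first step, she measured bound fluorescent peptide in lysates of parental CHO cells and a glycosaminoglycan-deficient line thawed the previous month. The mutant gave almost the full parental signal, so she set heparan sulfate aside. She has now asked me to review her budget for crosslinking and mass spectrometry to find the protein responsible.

Approving this now could fund a protein hunt when the peptide mainly binds a sugar. Heparan sulfate-producing cells can take over a young mutant culture within weeks, unnoticed in lysates. When a fraction f binds like the parent, the observed difference in means equals (1 − f) times the true difference. A half-mixed culture thus hides half the effect.

My review asks her to estimate f first, using the same harvest as a new binding assay. That means flow cytometry of both lines with the heparan sulfate antibody 10E4, a viability stain and a secondary-only control. Evidence on how often stocks are mixed is thin, so only her own histograms can decide.

A mixed culture should be cloned at 0.5–1 cell per well and about twenty single colonies screened. She should then measure peptide binding on ice by flow cytometry in negative and positive siblings, subtract each clone's unstained median, and take positive minus negative.

A large difference puts heparan sulfate back under investigation. Residual binding may justify the search, although other glycans or sulfated lipids could also explain it.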